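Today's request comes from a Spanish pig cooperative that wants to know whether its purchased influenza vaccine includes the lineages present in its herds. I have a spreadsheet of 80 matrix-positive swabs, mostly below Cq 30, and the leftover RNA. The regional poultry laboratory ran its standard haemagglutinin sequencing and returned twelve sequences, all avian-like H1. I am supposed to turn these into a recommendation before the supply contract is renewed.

I cannot treat those twelve as representative. Universal haemagglutinin primers established on avian viruses can fail on most European pig swabs, even strong ones, probably through mismatch. Other lineages could be sitting among the 68 blanks, so my recommendation has to wait.

For labels, I will first run lineage-specific multiplex RT-qPCR, which also picks up mixtures. Its dropouts and a confirmatory subset need sequencing with better primers. I will align recent regional avian-like H1, human-like H1, pandemic H1 and H3 separately, then design a pair for each, covering 180–230 bases across the cleavage site, with close 3′ matches and little degeneracy. The pairs go together into a one-step RT-PCR at 0.2 µM per primer, followed by gel purification, sequencing and comparison with references.

Pooling can bring total sequence recovery to roughly three quarters, depending on load. That estimate is thinly supported, so I will pilot every lineage. Then I can compare each herd's lineages with the vaccine's components, remembering that a shared lineage does not prove protection.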